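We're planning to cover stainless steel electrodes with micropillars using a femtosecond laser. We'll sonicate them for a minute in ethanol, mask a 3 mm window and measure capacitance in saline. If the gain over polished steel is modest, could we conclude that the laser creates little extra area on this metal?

You would be measuring what remains after an energetic wash, and a treatment meant to break one attachment often breaks others. Ribosome researchers meet this when they remove magnesium to separate the subunits: some real ribosomal proteins fall away too and look unassociated. Your finest relief could likewise leave with the dust, making the laser seem ineffective.

I can only suspect this for steel. On Pt-10Ir textured around 10 J/cm², however, the same wash can knock off 5–10 µm pieces and depress capacitance and charge storage without looking destructive. A CO₂-snow jet loses smaller pieces, up to 2–4 µm, and keeps more performance with similar stability.

Before concluding anything, image marked sites on either side of cleaning, and compare snow-cleaned, sonicated and uncleaned electrodes, at least three each, after cycling.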